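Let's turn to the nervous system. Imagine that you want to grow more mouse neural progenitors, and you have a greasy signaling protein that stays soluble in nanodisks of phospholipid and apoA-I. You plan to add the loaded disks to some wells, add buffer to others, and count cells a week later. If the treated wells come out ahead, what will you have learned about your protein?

You'll know that the whole package works, but the packaging could be contributing. In mouse blood progenitors called LSK cells, empty disks raise total and absolute LSK counts over six days, although β-catenin shows no measurable rise at 24 hours. A quick signaling test misses the effect. Neural cells may or may not behave that way, so make empty disks in parallel from the same materials. Run empty-disk and buffer wells all week, compare total and absolute progenitor counts, and score your protein by how far it beats the empty disks.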